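Can a routine part of a measurement change the answer? Microbiologists follow metal export by loading bacteria with an isotope and then adding plenty of unlabelled metal. Near the concentration that inhibits growth, this addition can slow the loss of isotope, possibly by inhibiting the cells or diluting the tracer inside them.

Physiologists recording from mice with degenerating retinas face something similar. The anaesthetic urethane makes the retina's spontaneous rhythm slower and more regular, for unknown reasons. The recordings look beautifully clean, yet a filter designed from them is tuned too low. Both procedures act on the living thing that they were supposed to help observe.

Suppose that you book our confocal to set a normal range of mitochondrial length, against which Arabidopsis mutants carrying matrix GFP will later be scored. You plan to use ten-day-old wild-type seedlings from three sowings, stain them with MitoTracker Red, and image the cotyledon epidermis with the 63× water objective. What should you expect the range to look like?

All your reference seedlings will receive a probe while alive. A shared treatment shifts every replicate together, so agreement cannot expose it. The dye corresponds to the added metal or the anaesthetic, and your range to the mistuned filter.

Those cases cannot tell you the direction, but in Arabidopsis, MitoTracker Red can give larger, more elongated mitochondria than fluorescent proteins do. Altered membrane potential and nonspecific binding are possible causes. Expect a range that may be both consistent and too high, making ordinary mutants look fragmented.

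We advise setting the range in unstained wild-type plants carrying the mutants' own reporter, with matched cell layer and light history. Confirm it with an outer membrane marker. Simply using less dye is insufficient, because no safe dose is established. Keep staining for locating mitochondria or detecting strong changes between identically stained groups.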